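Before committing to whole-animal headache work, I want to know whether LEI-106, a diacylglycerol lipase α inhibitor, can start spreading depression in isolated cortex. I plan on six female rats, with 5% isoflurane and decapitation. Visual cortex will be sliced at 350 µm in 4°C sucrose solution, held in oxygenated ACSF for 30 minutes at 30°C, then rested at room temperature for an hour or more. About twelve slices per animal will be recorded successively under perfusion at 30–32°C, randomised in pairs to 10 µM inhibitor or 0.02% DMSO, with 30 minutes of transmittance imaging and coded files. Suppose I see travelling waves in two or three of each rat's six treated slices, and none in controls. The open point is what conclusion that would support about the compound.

The proposed result amounts to waves in 12–18 of 36 treated slices against none of 36 controls, with the difference appearing in all six rats. Any alternative explanation has to account for that consistent separation.

Slice deterioration deserves consideration because twelve successive 30-minute recordings take at least six hours, and ageing or poorly oxygenated tissue can change in its susceptibility to spreading depression. To create this result, however, vulnerable slices would have to fall repeatedly into the treated group. Randomising in pairs keeps drug and vehicle closely matched for time since cutting, and the equally old controls remain silent. Anaesthesia, cutting and solvent exposure are also shared. Slice condition may influence which treated slices respond, but it is an unlikely source of the difference.

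Transmittance is also an indirect signal, responding to swelling, movement and bath level. Those artefacts generally produce drift or simultaneous changes across the field. A front advancing through cortex at a few millimetres per minute is characteristic of spreading depression and difficult for them to mimic. An extracellular DC recording would add confirmation, although the interpretation does not depend on it.

Target attribution is less secure. LEI-106 also inhibits ABHD6, and a single concentration of 10 µM cannot establish that reduced 2-AG synthesis through diacylglycerol lipase α is responsible. That limits claims about mechanism without weakening the finding about the compound itself.

The result would support the conclusion that 10 µM LEI-106 can initiate spreading depression in isolated female rat visual cortex, without an additional trigger, in roughly a third to a half of slices within 30 minutes under these conditions. That is a reasonable basis for proceeding to animal work, which would need to establish whether the same happens at achievable brain concentrations and whether it produces headache-like behaviour.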